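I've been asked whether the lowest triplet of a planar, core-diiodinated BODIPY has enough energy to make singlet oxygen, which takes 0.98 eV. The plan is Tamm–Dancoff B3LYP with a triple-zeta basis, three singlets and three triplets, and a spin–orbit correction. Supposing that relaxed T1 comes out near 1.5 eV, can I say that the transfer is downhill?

Triplet instability is the obvious worry, but the Tamm–Dancoff approximation largely takes care of that.

More interesting is that I'm mixing spins within a short list of states, when powerful partners outside it can dominate the mixing. Here those would be the iodine lone-pair charge-transfer states. I'd be omitting them, and B3LYP would put them over 1 eV too low if I added them. For a crossing rate, I'd have to benchmark and include them.

But I only need an energy, and they shift that by about coupling²/gap. Even 1,000 cm⁻¹, or 0.12 eV, across B3LYP's undersized gap of about 2 eV from T1 gives less than 0.01 eV. Several such terms can't threaten a margin of 0.5 eV. I'll run the job unchanged and, given that value, report the transfer as downhill.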